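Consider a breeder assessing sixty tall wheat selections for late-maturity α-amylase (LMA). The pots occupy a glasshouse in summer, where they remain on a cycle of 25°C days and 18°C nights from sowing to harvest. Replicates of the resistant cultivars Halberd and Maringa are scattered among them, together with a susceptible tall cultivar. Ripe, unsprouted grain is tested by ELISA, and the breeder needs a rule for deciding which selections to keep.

Set the cutoff from Halberd and Maringa in the ordinary way. Convert their optical densities to logarithms, calculate the mean, and add three standard deviations. Confirm that the susceptible cultivar lies clearly above this value, then keep selections whose log readings fall below it and retest borderline cases. The formula is a working convention and needs local validation.

These standards become doubtful when warm growth is followed by a cool shock during grain filling. Their resistance, which depends on LMA-1 on chromosome 7B, may then be overcome, lifting the cutoff so that susceptible lines pass. Such screens call for negatives that normally stay low after shock, such as Hartog and Janz, verified in every run. Experience varies among laboratories, so anyone introducing a shock should compare treated and untreated standards.

Here the plants kept the same temperature cycle until harvest, and summer growth alone does not create the difficulty. Susceptible tall wheats express LMA unaided, which makes resistant tall cultivars a suitable reference for these selections.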